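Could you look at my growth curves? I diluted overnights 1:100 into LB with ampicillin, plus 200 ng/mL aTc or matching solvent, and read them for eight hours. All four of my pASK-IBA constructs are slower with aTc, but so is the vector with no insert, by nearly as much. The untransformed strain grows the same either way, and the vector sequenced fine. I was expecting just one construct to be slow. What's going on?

Most likely you're inducing too early. Adding aTc at inoculation can slow cells carrying a correct, empty pASK-IBA while leaving plasmid-free cells unaffected, though the mechanism is unclear. Only slowing beyond the empty vector suggests insert toxicity, and the shared slowdown may be masking your one slow construct.

- First, grow without aTc to OD600 0.5, then split each culture and add 200 ng/mL aTc or solvent. Read every 30 minutes for four hours, diluting dense samples. Check that the two empty vector curves now overlap, as the right timing may differ in your host.
- If they don't, induce later or titrate aTc at 0, 5, 10, 25, 50 and 200 ng/mL, looking for a dose where the empty vector grows normally and the constructs separate. Confirm expression there with a Strep-tag blot.
- If the problem persists, run the empty vector with and without ampicillin, each with and without aTc. Your untransformed control presumably had no ampicillin, so it didn't test the combination. If the slowdown needs both, omit ampicillin during these short runs and check plasmid retention by plating.

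Growth won't stay exponential for long, so calculate doublings in the two hours after induction. Compare each construct's induced minus uninduced value with the empty vector's across three independent colonies. If they still overlap, use a harmless protein of similar size in the same backbone and compartment as a fairer baseline. If your suspect matches that while expressing well, it probably isn't toxic under these conditions, though late induction can miss mild effects.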